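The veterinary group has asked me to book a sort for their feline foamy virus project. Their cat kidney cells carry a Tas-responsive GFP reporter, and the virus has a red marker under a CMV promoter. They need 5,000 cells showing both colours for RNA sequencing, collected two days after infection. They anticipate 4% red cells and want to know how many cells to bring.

That CMV promoter runs independently of Tas, so red cells may harbour silent or defective genomes. I cannot assume the high overlap a Tas-linked marker would give. Budgeting for a tenth turning green, I need 5,000/(0.04 × 0.1), or 1.25 million cells, before sorting losses. Guessing half could leave them with a fifth of their sample.

I am borrowing that tenth from a single, different foamy virus system. I will measure both fractions in one small well of their cells and recalculate before booking.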